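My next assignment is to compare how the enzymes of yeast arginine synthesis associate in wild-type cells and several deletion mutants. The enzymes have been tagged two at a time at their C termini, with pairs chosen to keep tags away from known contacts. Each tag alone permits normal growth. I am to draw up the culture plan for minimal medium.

A contact map cannot approve these pairs for me. Tagged Arg2 and tagged Arg5,6 each work alone yet can produce an arginine auxotroph together, although cleavage should separate the tag from the kinase Arg2 binds. Nor will one genotype vouch for another, since losing SAM5 can shift the failure to Arg7 with Arg5,6.

Evidence across backgrounds is lacking, so in each of mine I'll plate washed dilutions of every double beside its singles and untagged control, using minimal agar with and without 1 mM arginine. Wherever only the double needs arginine, I'll retag and retest.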